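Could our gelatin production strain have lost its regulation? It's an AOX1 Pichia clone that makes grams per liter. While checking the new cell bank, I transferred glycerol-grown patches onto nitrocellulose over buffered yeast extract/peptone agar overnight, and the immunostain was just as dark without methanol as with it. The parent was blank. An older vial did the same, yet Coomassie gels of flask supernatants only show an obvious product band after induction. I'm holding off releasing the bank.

Loss of regulation is very unlikely. A strong secretor can stain just as darkly without methanol in this assay. As described, your agar has no glucose or glycerol, so once the carried-over glycerol is gone, AOX1 is probably derepressed and expressing at a low level. In a grams-per-liter strain, that trickle collected overnight can saturate an immunostain while being inconspicuous by Coomassie. The older vial argues against any change during banking, and your flasks show that induction works. Methanol vapor from neighboring plates could also contribute.

To confirm, pregrow both vials and the parent on glucose, then put lifts on your agar with 2% glucose, no added carbon, or 0.5% methanol. Box the methanol plates separately, capture for two to four hours and develop briefly. Glucose should give the least signal, but the timing may need adjusting, and the other two can still look equally dark with normal regulation. Keep the parent as your negative control.

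For the release record, dot blot serial dilutions of flask supernatants from both vials, normalized to biomass. Take the uninduced samples while glycerol is still in excess. I'd only investigate further if the new bank differed clearly from the old or produced substantially under repression.

If they match and your usual identity, purity, viability and productivity checks pass, release the bank.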